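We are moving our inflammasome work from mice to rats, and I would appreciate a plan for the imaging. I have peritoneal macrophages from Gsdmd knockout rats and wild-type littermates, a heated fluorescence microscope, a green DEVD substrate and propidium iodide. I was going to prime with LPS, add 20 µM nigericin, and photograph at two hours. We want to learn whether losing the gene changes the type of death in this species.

The customary nigericin snapshot treats swollen cells as necrotic and green cells as apoptotic, and both assumptions can fail. Mouse knockouts can swell under nigericin with their apoptotic caspases active, probably because the ionophore disturbs water balance. Pyroptotic cells, meanwhile, also cleave DEVD. Your genotypes could look alike while dying differently.

Plan on movies with 5 mM ATP instead. The mouse findings are inconsistent across labs and may not transfer to rats, so first test both stimuli and compare appearance with caspase-3 and caspase-8 cleavage.

Give 100 ng/mL LPS for three hours, with substrate and 0.1 µg/mL propidium iodide present for the last two. Image before ATP, immediately afterward, and every few minutes into the third hour. An NLRP3-inhibited well will reveal shape changes caused by ATP alone.

For every cell, subtract the time it turns green from the time it turns red. Littermate cells establish which intervals count as simultaneous. Apoptosis requires shrinkage, fragmentation and a clear green lead, whereas primary lysis combines swelling with simultaneous colors. List contradictory cells separately.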